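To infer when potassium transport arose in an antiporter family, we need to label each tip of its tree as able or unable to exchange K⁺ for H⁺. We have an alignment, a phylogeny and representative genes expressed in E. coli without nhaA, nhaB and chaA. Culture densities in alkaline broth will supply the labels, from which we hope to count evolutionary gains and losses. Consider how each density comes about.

A culture grows when the medium's pH is below its tolerance limit. Call the host's limit H, and the limit with a working antiporter A. Growth identifies transport only when H < pH < A.

With 87 mM added KCl, H exceeds 8.0, possibly because the host's remaining transporters use the potassium. Inactive genes then look positive, suggesting false gains. Moving to pH 8.5 clears H but can also exceed A, suggesting false losses.

The remedy is therefore to lower H. Omitting KCl brings it below 8.0, while the nutrients supply enough potassium for rescue. Use 10 g tryptone and 5 g yeast extract per litre with 100 mM HEPES–Tris at pH 8.0, adding no sodium or potassium salts or hydroxides. Since lag can mimic failure, read OD600 after 24 hours at 37 °C.

Check the inequality directly. A known K⁺/H⁺ antiporter must rescue, vector and Na⁺(Li⁺)-only controls must fail, and everything must grow at pH 7.0. Its generality is uncertain, so retest negatives with 87 mM KCl and verify positives in everted vesicles before labelling the tree.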